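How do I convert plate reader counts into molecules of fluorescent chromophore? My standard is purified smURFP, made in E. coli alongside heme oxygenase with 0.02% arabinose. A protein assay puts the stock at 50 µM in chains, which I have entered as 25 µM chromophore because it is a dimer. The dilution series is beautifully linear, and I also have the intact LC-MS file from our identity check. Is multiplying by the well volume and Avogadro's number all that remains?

First replace the 25 µM, because every converted value inherits it. smURFP has no fixed loading of one biliverdin per dimer. Either site or both can be filled, and the proportion depends on how hard you induced. A partly empty standard still dilutes linearly.

Reopen the LC-MS file, provided the run was denaturing. Combine the scans covering both the bare chain and the form about 583 Da above it, then deconvolute. If they ionize similarly:

f = holo/(apo + holo)

Chromophore concentration = f × chain concentration

With your induction, f could well be near 0.2, probably because biliverdin production lags behind translation. That would make your stock about 10 µM and your molecule counts about 2.5 times too high. This is only a thinly supported starting estimate, so use your measured f. Then multiply each well's molar chromophore concentration by its volume in liters and Avogadro's number.

For the next standard, try tenfold less arabinose, which should load the large majority of chains. Measure that batch too, since halving its chain concentration would then undercount the chromophore.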